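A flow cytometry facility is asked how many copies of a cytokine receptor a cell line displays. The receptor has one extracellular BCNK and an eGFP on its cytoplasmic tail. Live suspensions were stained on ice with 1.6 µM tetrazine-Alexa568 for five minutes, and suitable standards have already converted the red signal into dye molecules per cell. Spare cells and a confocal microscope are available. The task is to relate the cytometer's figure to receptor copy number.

Begin with how the signal arises. If a cell displays R receptors and a fraction f reacts, it carries D = fR dyes. The standards supply D, so any error in f passes straight into R.

In solution, excess dye gives f = 1 − exp(−k[dye]t), predicting half to complete labeling. That expression assumes a single rate. On living cells, a 1-2 minute burst is followed by a phase over ten times slower, leaving f near one fifth under these conditions. The predicted f would make R about 2.5 to 5 times too small. Nor can f simply be forced to one: waiting and warming add little, while extra dye gives less than proportional gains and risks injury. We therefore need an independent count.

1. A fluorophore produces B counts per second. Fluorescence correlation spectroscopy in solution, at the imaging settings, gives B = count rate / particle number for eGFP and for the dye. Because tetrazine quenches fluorescence, first react the dye with a 500-fold excess of BCNK for 30 minutes.
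2. N molecules observed for a pixel dwell time τ produce C = NBτ counts. Measure mean C in 15-40 identically stained cells, counting photons below detector saturation and using the same membrane mask in both channels.
3. Rearranging gives N = C/(Bτ) for each color.
4. Only about 80% of eGFP molecules fluoresce, so the receptor number is N(eGFP)/0.8.
5. It follows that f = 0.8 × N(dye)/N(eGFP).
6. Substituting this measured fraction gives R = D/f.

The derivation requires negligible staining without BCNK and an f that is independent of expression level, so verify both. The one-fifth figure has limited support, and findings elsewhere are mixed. Test it through step 5, and repeat the calibration whenever the site, ligand state, dye or cell type changes.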